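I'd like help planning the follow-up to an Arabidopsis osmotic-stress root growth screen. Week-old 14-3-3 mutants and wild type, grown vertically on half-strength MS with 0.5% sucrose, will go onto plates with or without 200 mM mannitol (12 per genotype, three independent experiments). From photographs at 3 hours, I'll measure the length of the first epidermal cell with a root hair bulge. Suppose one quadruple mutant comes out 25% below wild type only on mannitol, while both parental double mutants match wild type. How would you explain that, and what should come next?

The measured cell leaves the meristem, elongates and forms a bulge within hours. The youngest bulging cell at 3 hours should therefore have done much of its rapid elongation after transfer, so its length can report the mannitol response.

This measurement leaves out cell production and later acclimation, so growth over days could differ. That limits extrapolation, but does not undermine a 25% difference in the early response. Earlier hair initiation could also shorten the measured cell without reducing its final length. However, that shift would have to be specific to both genotype and mannitol, and reduced expansion is the simpler explanation when turgor falls.

The likeliest reading is that the 14-3-3 isoforms act redundantly to sustain elongation under osmotic stress. Either pair suffices, but losing both makes the root hypersensitive. Normal lengths after control transfer argue against a general growth or handling defect.

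Next, the four triple mutants and single-gene complementation should identify which isoforms suffice. Mature cell lengths and root growth over several days would show persistence, while iso-osmotic sorbitol would test generality. Plasma membrane proton pump activation is a sensible first mechanism to examine, since 14-3-3 binding promotes the wall acidification needed for expansion.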